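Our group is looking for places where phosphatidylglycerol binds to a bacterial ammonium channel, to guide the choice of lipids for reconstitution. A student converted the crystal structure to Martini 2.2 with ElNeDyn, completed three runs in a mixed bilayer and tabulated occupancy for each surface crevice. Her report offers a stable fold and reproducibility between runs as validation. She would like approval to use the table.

The table needs one more check, because neither test shows that the crevices kept their shape. ElNeDyn's springs act on the backbone, leaving a large side chain able to abandon its packed position for the bilayer, reproducibly. That could block a lipid or give it new contacts. Support for this concern comes from a single tyrosine position in monoamine transporters, so her channel may be unaffected.

She can find out from the existing files. For each bulky residue bordering a crevice, she should plot the separation between its outermost bead and a core backbone bead, marking the value in the bead-mapped crystal structure. If all stay near their marks, the table passes.

If one settles facing lipid, she should calculate occupancy separately for native and flipped frames, and consult other structures and an atomistic simulation. A residue that is also mobile there stays free. An artificial flip calls for a rerun if it shifts occupancy or leaves too few native frames to judge. That run should begin in the crystal orientation, with the separation restrained during both equilibration and production. She should then confirm the orientation and tabulate both sets of occupancies.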